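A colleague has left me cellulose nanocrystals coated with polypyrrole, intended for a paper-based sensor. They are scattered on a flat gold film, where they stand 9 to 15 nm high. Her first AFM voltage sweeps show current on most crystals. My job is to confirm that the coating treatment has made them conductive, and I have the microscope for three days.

My first thought is that 9 nm is too far for tunnelling, so the coating must work. That reasoning is unsafe, because leakage can make an insulator look conductive up to about 20 nm. Findings are inconsistent across labs, and on some setups the effect ends at a few nanometres. Most of my time should therefore go into finding where it ends on ours.

I will start by depositing vaterite and gold particles on separate pieces of the same film, with heights from below my crystals to well over 20 nm. Everything gets a night under vacuum and is measured in dry nitrogen, with one tip type and unchanged settings.

Next come about 100 sweeps on bare film, which show the largest conductance I can read. I will then find particles in non-contact mode and raise the tip between locations. Each sweep needs its own h = z(tip in contact) − z(substrate), since the real gap may be much smaller than a particle's diameter.

After fitting G = dI/dV near zero bias, I will graph G against h for crystals and references together. The deciding feature is the height beyond which vaterite sinks into noise while gold stays high. Only crystals above it count. Should tall vaterite still pass current, I will suspect moisture or contamination.

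If the crystals are too thin, I will try making a thicker, continuous piece of the coated material. Its topography must show that it is not a loose heap, where bad contacts could give a false negative. Conduction there would support the claim for single crystals, though not prove it.

If nothing clears the cutoff, my report will say that current was present but indistinguishable from leakage, settling nothing either way. In any case, I will not have an absolute conductivity, a carrier type, or a cutoff transferable to lateral electrodes on paper.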